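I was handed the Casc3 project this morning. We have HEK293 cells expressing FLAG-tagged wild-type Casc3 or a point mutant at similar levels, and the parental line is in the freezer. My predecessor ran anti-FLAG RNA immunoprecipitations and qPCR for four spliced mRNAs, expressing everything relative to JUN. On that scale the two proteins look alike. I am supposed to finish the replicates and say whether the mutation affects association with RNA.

Before adding replicates, I need to think about what dividing by JUN does. It was presumably picked because it has no introns. But Casc3 and eIF4A3 both crosslink to single-exon RNAs as a group, less than to spliced ones yet above control. If JUN is bound, we have been understating enrichment. Worse, a mutation that halved binding to everything could leave our ratios untouched, so the apparent similarity settles nothing.

The essential change is to give each amplicon its own background. I will thaw the parental cells and run them alongside both tagged lines, with equal amounts of lysate and anti-FLAG, saving an input from each. Every input and pulldown gets assayed for the four targets, JUN, and two more intronless messages. I will regard those three as possible weak binders and run no-RT wells, since their primers also amplify genomic DNA.

For the arithmetic, percent input is 100 × f × 2^(Cq_input − Cq_IP), with f being input volume over lysate volume per IP. Enrichment is then tagged percent input over parental percent input for the same primer pair. I will show both recoveries and do statistics on log ratios from independent cultures. If a parental signal is too low to quantify, I will use the quantification limit and call the enrichment a minimum. Targets get compared by percent input, because near-zero denominators make ratios jump around.

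I also want to see recovery drop after a confirmed knockdown of the fusion. That condition needs its own input, as RNA abundance and localization may shift.

JUN might turn out fine. Findings vary among labs, and some intronless messages appear negative by qualitative RT-PCR. I will trust it if it sits near the parental level and does not respond to knockdown. Until then, I am relabeling the old plots as preference for spliced RNA.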